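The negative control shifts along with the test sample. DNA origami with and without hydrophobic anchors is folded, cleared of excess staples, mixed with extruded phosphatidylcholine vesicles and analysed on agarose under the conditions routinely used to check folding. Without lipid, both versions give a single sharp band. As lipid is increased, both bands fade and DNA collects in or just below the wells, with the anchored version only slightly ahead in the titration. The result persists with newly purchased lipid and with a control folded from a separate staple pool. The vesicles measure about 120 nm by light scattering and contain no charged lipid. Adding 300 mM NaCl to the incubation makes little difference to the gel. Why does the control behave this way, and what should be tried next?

The likeliest cause is magnesium bridging the DNA to phosphatidylcholine headgroups. Folding gels typically contain about 11 mM MgCl2, enough to make neutral vesicles bind origami. The NaCl result doesn't exclude this, because the added salt disperses during electrophoresis while the running buffer keeps supplying magnesium.

Remove magnesium from the sample, vesicles, gel and running buffer:

- Exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, with five 400 µL washes in a 100 kDa centrifugal filter, and prepare the vesicles in the same buffer. Run 1.5% agarose in magnesium-free 0.5× TAE at about 65 V for 90 minutes in an ice-water bath. Recovery of the control band at the highest lipid concentration, while the anchored version still shifts, supports bridging.
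- This doesn't work everywhere, and densely packed origami may tolerate it less well, so include lipid-free lanes and check folding by AFM or electron microscopy. If the structure deteriorates, try more NaCl, then the least magnesium that preserves it, repeating the control each time.
- If the control still sticks, vesicles may be clogging the gel entrance and trapping DNA. Use 0.5 to 0.7% agarose and less lipid. Trapping should persist even with vesicles containing 10 to 20% POPG, which should repel DNA without magnesium.
- If the control clears but the anchored version barely binds, check that the anchors are incorporated and exposed, and add them to handles after purification if the design allows.

Should no gel condition separate the two, use flotation with the same NaCl-containing buffer in every layer and as little magnesium as the origami tolerates. Until then, don't use the small lead of the anchored version as a measure of anchor strength.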